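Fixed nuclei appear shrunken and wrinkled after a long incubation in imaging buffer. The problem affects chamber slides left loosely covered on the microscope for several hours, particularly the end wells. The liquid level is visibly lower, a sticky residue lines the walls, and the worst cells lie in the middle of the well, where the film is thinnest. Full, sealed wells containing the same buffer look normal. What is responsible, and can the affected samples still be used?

Evaporation is responsible. As water leaves a loosely covered well, the salts and glucose or other solutes become concentrated, and the cells dehydrate and shrink, which fixation doesn't fully prevent. Where the film gets thinnest, in the middle of the well, they may dry out altogether and be flattened by surface tension. The sticky residue is dried buffer, and the end wells suffer most because they are most exposed. Your normal sealed wells show that the buffer itself is fine.

I wouldn't use the affected wells for nuclear size, shape, lamina structure or nanoscale distances. Cells that stayed submerged may recover, but drying damage is usually permanent. If the samples are precious, rinse gently three times with PBS, leave them in PBS for 30 to 60 minutes, and compare nuclear area, height and wrinkling with a sealed well. Those that recover may do for qualitative questions, such as whether a stain is present, although a normal outline doesn't prove that fine structure survived. Exclude by well rather than picking the best looking cells, which would bias the results. Images taken early in the session are probably usable if nuclear size shows no trend with acquisition time.

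Next time, keep the waiting wells in PBS and add fresh imaging buffer just before imaging each one. Fill that well to the top and seal it with a coverslip or adhesive film, leaving as little air as possible. Put water in unused wells, and store spare slides in a dark, humid box at 4 °C. If you need open access, use a humidified enclosure or a layer of mineral oil, and make sure any stage heater is off. Marking the starting level makes losses easy to spot.

If the level does drop, replace the buffer completely, since topping up with more buffer leaves the excess solute behind. If yours contains glucose oxidase, also renew it every hour or two in unsealed wells, because it acidifies in air.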